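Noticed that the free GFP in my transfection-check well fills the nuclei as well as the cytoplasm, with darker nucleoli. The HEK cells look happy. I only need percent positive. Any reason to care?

No, that's normal. At about 27 kDa, free GFP diffuses through nuclear pores and is partly excluded from the dense nucleoli, so I can go ahead and count.

- I'll add Hoechst 33342 at about 1 µg/ml for 10 to 15 minutes to get the total cell number. Nuclear GFP actually helps, since one nuclear mask then serves for both channels.
- An untransfected well at the same exposure will set the threshold, so dim positives aren't missed.
- A few hundred cells across about five fields is enough, ideally 24 to 48 hours after transfection. I'll choose fields in the Hoechst channel to avoid favouring bright patches.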